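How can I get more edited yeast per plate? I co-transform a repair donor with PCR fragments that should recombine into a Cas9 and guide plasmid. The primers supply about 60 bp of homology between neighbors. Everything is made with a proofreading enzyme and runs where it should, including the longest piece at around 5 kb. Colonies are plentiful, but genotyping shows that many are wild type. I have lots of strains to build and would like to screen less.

Most people would first redesign the guide or add more DNA. Neither restores an overlap that is missing from the Cas9 fragment. Long amplicons sometimes have incomplete termini, and a routine gel cannot distinguish 5,000 bp from 4,940. Cells can then close up the marker and origin alone and grow unedited.

Check the termini first:

1. Order primers of about 20 nucleotides for the extreme tips of each fragment. Your original long primers would repair the defect during the test.
2. Run PCR on each purified, diluted fragment, on water and, if you have one, on a finished plasmid.
3. When only the plasmid amplifies, return to the original template and switch polymerase, even if you sacrifice some accuracy. PrimeSTAR GXL is worth trying. When the plasmid also fails, troubleshoot the reaction.
4. Retest, then use about 50 fmol of each plasmid piece and 500–1000 ng of each donor.

A band does not prove that all molecules are whole, and this advice has a narrow evidence base. Score edited colonies over total colonies to see whether it helps, and sequence any plasmid you will reuse.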